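When collection depends on what sticks to what, the material collected may be a poor guide to the whole. Consider two parasitic worms that form nodules under the skin of red deer. At skinning, one species clings to the hide, while the other mostly remains over the back muscles. However carefully the hides are searched, the second is undercounted and mixed infections are missed.

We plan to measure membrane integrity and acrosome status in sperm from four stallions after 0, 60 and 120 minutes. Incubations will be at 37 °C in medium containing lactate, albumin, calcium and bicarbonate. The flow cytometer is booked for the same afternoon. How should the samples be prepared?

Cytometry scores free cells, so these are our hide, and anything clumped is left behind like the carcass. In this capacitating medium, it is live, motile sperm that agglutinate. Live staining would understate integrity by about 20–30 percentage points and overstate total acrosome reaction.

A surveyor can inspect both surfaces, but we cannot just widen the gate, because a clump registers as one event. We must separate the cells, and since that harms live membranes, viability has to be recorded beforehand.

1. Measure total motility on a separate aliquot.
2. Stain one million sperm in 1 mL of Dulbecco's PBS with 1 µL of fixable red viability dye for 30 minutes in darkness.
3. Fix with 145 µL of 16% paraformaldehyde, refrigerating for six hours at most.
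4. Wash, treat with 1% Triton X-100 for ten minutes, and wash again.
5. Stain with FITC-PSA in Accumax for ten minutes and acquire. PSA-dim cells are reacted.
6. If integrity is much more than four points below motility, inspect for clumps.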